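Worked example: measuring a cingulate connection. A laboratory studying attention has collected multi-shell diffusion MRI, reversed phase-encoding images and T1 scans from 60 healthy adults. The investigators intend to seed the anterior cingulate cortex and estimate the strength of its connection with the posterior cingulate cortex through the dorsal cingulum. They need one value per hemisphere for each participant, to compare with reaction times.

Begin by asking how the pathway lies relative to its neighbors. Fibers leaving the anterior cingulate for the insula or ventrolateral prefrontal cortex must cut sideways across large anterior–posterior bundles, and tracking often loses them. In that setting, dividing orientation amplitudes by their across-participant standard deviation can help recover the weaker crossing. Here the pathway is the cingulum, itself one of the dominant bundles. Streamlines following the strongest orientation go where the investigators need them, so ordinary tracking on unmodified fiber orientation distributions is appropriate.

1. Denoise the diffusion images, remove Gibbs ringing, and correct for motion, eddy currents and susceptibility distortion.
2. Estimate tissue response functions and average them across participants. Run multi-tissue constrained spherical deconvolution and normalize intensities, so that amplitudes are comparable between people.
3. Register each T1 image to the diffusion data. Segment the tissues and define the anterior and posterior cingulate regions with the same parcellation for everyone.
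4. Run probabilistic, anatomically constrained tracking from the anterior cingulate, retaining streamlines that reach the posterior cingulate on the same side. Exclude any that cross the midline.
5. Inspect the trajectories. They should form a compact arch above the corpus callosum. If a bundle is broken or missing, check registration and masks first.
6. For quantification, generate a whole-brain tractogram with identical settings in every participant and calculate SIFT2 weights, which match streamline densities to the estimated fiber densities.
7. Sum the weights of the cingulum streamlines joining the two regions in each hemisphere, and multiply by that participant's SIFT2 proportionality coefficient.
8. Relate these values to reaction time, accounting for age, head motion and brain size.

Report the tracking settings and region definitions with the results. The values are model-based estimates of connection strength and should not be described as axon counts.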